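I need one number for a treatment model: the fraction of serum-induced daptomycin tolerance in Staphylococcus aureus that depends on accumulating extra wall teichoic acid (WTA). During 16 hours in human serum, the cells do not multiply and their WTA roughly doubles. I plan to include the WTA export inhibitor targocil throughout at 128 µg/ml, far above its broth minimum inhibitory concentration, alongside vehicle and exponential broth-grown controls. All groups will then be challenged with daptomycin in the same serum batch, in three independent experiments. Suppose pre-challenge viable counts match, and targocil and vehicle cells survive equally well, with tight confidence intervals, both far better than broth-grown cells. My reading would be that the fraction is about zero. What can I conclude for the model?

The proposed reading requires that targocil-treated cells lacked the extra WTA and were tolerant anyway. The design addresses the second half well. Matching viable counts argue against selection of a hardy minority, the shared serum batch equalises calcium and daptomycin binding, and the broth controls show that tolerance developed. Tight intervals would make a large survival difference unlikely.

The first half rests on the dose. At 128 µg/ml, targocil is roughly 0.3 mM, while albumin in undiluted serum is about 0.6 mM. There is therefore enough protein to bind most of this hydrophobic compound without saturating. If the broth MIC is around 1 µg/ml, 99% binding would reduce an apparent hundredfold excess to about the MIC, and limited solubility could erode it further. The actual free concentration is unknown, but the margin cannot be assumed.

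Nor does a broth MIC say how completely export is blocked. It marks the inhibition needed to stop rapidly growing cells. Those cells make a full complement of WTA about every half hour, whereas the serum cells need to make one in 16 hours, roughly thirty times more slowly. If they retain much of their export capacity, a few percent of residual activity could deliver the entire doubling.

Does anything in the experiment show that the drug worked? Ordinarily growth arrest would, but these cells do not multiply in either arm. Matching counts and equal survival are exactly what an ineffective inhibitor would produce. They are also what dispensable WTA would produce, and further replicates cannot separate the two.

The stated result would therefore show only that adding targocil did not alter tolerance under these conditions. It would not justify entering zero, or any upper bound, and the fraction should remain undetermined in the model.

I recommend repeating the comparison with wall-bound WTA per cell measured at the start and at 16 hours in both serum arms, using isolated walls so that precursor trapped inside is not counted. If targocil holds WTA near its starting level and survival is unchanged, under a challenge that measurably kills both groups, a fraction near zero becomes defensible. If WTA still rises, the dependence remains untested.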